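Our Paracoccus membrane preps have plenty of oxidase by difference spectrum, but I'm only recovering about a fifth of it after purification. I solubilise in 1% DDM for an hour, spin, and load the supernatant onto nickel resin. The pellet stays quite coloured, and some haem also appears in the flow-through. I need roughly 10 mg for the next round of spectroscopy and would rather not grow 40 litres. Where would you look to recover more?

Start with solubilisation, since the coloured pellet suggests too little detergent for the amount of membrane. Dilute to 5 to 10 mg protein/mL, homogenise thoroughly and use about 2 g DDM per gram of protein. Re-extract any saved pellets too.

Next, test the flow-through on fresh resin. If oxidase binds, use more resin and batch-bind for two hours at 4 °C and pH 8, with no EDTA and at most 10 mM imidazole. If it doesn't, recover it by anion exchange. That haem may simply be other cytochromes, though.

Reduced-minus-oxidised spectra of each fraction, including washes, will locate the main loss. For aa3, follow 605 nm and account for volumes. At 50% recovery, you'd need membranes containing only 20 mg of oxidase.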